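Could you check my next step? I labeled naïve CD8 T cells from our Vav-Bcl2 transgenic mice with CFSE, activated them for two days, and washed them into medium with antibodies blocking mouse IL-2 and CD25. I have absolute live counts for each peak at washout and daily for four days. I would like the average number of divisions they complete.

Peak counts reflect both division and survival. Ordinary human naïve T cells die under IL-2 and CD25 blockade, spoiling late estimates, and need about 30 U/mL IL-2 added with the blockers to survive without extra division. Your cells overexpress Bcl-2, which protects them from death after cytokine withdrawal, so your antibodies-only design is appropriate.

Analyze the data you have. Convert the count in generation i to C_i = N_i/2^i, calculate Σ(i × C_i)/ΣC_i for each day, and take the maximum. Show ΣC_i relative to washout beside it as usual.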